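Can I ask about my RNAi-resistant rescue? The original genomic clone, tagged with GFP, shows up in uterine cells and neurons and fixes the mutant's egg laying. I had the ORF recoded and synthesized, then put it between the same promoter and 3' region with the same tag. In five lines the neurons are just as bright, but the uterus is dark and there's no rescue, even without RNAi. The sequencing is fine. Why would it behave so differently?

The likeliest reason is that synthesizing the ORF removed the native introns, and one of them carries a uterine enhancer. Bright neurons show that the recoded protein is made, and five matching lines make an array accident unlikely. Missing uterine expression would then explain the failed rescue.

Compare the two maps first. If the introns are gone or replaced with synthetic ones, try co-injecting all the native introns as short, purified PCR fragments at 2 to 6 ng/µL each, with your marker and the recoded construct, preferably linear, at 25 ng/µL. Injected DNA joins into one array, which can put the enhancer near the promoter without recloning.

That may not work for every gene. If the uterus stays dark, or you want a single-copy insertion, go back to the working genomic clone and recode only the exon sequence your RNAi targets. Keep every intron and leave the bases beside splice junctions alone. A trigger of 300 to 500 bp keeps that job small, provided it still knocks down well. Aim to leave no identical stretch longer than about 15 bases.

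If you did keep the introns, recoding may have disrupted an exonic enhancer or a uterine splice form. Swap original segments back in, starting at the 5' end. Either way, look for uterine GFP in F1s beside the original clone before waiting for lines, then confirm that both GFP and rescue survive RNAi.

As a fallback, keep the original gene, change its 3' UTR and direct RNAi against the native UTR, if that is long enough to give good knockdown.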